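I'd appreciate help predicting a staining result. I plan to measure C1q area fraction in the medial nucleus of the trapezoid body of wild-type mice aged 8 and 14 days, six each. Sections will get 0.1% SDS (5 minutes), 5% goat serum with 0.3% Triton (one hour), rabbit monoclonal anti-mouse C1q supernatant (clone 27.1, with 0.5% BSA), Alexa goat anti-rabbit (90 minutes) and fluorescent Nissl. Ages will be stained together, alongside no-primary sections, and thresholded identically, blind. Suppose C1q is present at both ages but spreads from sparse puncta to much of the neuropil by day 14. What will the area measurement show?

Area fraction is the proportion of pixels in the outlined nucleus that exceed a fixed threshold, so it tracks how widely detectable C1q is distributed. Sparse puncta occupy few pixels, whereas labelling through the neuropil occupies many. The brief SDS treatment helps expose epitopes, and Triton lets the antibodies penetrate.

Could binding to something other than C1q distort this? It would have to be bright and widespread enough to swamp the real signal, or fall with age enough to cancel it. That is unlikely with a monoclonal primary on serum-blocked sections. The anti-rabbit secondary should also bind little endogenous mouse IgG, and your no-primary sections will reveal secondary binding and autofluorescence. They don't test the primary, but nothing here suggests cross-reactivity on that scale, and modest background would leave such a large change intact.

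You should see a low C1q area fraction at day 8 and a clearly higher one at day 14. It will remain well below 100%, since the large principal cell bodies will appear mostly as unstained gaps.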